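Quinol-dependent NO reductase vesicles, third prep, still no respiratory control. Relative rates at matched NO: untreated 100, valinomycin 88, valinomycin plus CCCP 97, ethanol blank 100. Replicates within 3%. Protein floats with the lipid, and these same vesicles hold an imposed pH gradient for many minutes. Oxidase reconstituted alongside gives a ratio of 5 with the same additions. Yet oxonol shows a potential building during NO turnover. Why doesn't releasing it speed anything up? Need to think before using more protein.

Your vesicles are probably fine. The dip suggests valinomycin is inhibiting the reductase directly, masking stimulation even after CCCP is added. Your oxidase control wouldn't reveal that.

Check on a little detergent-solubilised enzyme, where no gradient can form, comparing valinomycin, CCCP and both against ethanol. If CCCP is harmless, use it alone at about 10 µM on untreated vesicles in a well-rinsed chamber. Run separate coupled and uncoupled traces to exhaustion and compare slopes at the same low NO, around 5 to 10 µM, since high NO can preferentially suppress the uncoupled rate.

If the ratio stays near 1 with inhibition excluded, the rate-limiting step may move little charge, or the potential may be small. Calibrate oxonol with potassium diffusion potentials and confirm that CCCP abolishes the turnover signal. A large potential would support voltage-insensitive kinetics, while a small one calls for measuring turnover against an imposed potential.

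I wouldn't make a fourth prep, since your remaining vesicles should do.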